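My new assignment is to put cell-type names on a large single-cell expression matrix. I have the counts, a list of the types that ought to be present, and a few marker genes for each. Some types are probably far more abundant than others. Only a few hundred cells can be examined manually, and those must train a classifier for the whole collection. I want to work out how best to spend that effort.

I want the model to ask about whatever confuses it most. Doublets could confuse it too, which makes aiming lower, around the 75th percentile of uncertainty, sound sensible. But performance there does not land between top-ranked and random selection. With clean data it tends to fall below both. Perhaps such a slice lacks rare cells as well as variety, though that is conjecture.

So doublet removal gets its own step, up front. Next I will go round the expected types, taking the strongest remaining cell by average marker expression, until I have labeled about 20. Those will train a random forest on roughly 20 principal components. From its probabilities I get each cell's entropy, H = −Σ p log₂ p. I label the ten at the very top, discard any evident artifacts, retrain and go again.

I should watch for types that never turn up, since the model may confidently mistake them for relatives. I also cannot count on this ordering if many doublets survive or my labels are shaky. If I find annotated reference data, I will measure the gain over equally many random labels, using held-out balanced accuracy across about ten splits.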